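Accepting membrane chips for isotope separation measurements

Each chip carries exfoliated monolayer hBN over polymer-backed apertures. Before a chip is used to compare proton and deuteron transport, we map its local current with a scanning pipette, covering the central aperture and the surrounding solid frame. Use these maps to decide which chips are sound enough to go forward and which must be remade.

The usual rule fails any chip showing current over the frame, but this can discard intact membranes. Protons can cross hBN at a wrinkle and travel beneath it to an aperture, probably through trapped water.

1. Record height and adhesion by atomic force microscopy after polymer coating, because coating creates wrinkles. Include surrounding apertures, since any could feed a channel.
2. Measure the baseline on flat frame areas away from ridges and rims. Active lines would raise it and could hide weak leaks.
3. Compare settled currents at pixels that wetted alike, so that contact differences do not decide the verdict.
4. Overlay frame activity on the ridges. Do not fail a chip for a line that follows a wrinkle to an aperture, as this supports transport through the crystal.
5. Hold chips with unconnected activity for leak and damage checks, because channels do not explain it.
6. Log connected lines, since they may add active area in later measurements.

Such conduction has seldom been documented and has no established current range. Judge it by tracing the connection.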